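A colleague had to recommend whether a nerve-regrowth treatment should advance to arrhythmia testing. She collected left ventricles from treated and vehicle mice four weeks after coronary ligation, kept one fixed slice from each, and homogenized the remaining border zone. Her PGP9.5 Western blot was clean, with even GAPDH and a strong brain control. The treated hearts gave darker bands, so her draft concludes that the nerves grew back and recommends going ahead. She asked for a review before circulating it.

The recommendation should wait, because this blot cannot show regrowth. PGP9.5 is the deubiquitinase UCHL1, and cardiomyocytes make it too. Their mass is so great that they supply roughly three quarters of it even in healthy mouse myocardium. They also drive its rise after infarction, especially at the border. A darker band could therefore come from a heart with fewer nerves.

The band's fold change is R = fN + (1 − f)M, where f is the baseline neuronal share, and N and M are the neuronal and non-neuronal fold changes. If f is 0.25, doubling the nerves gives 1.25, but so does raising non-neuronal expression by a third. Neither GAPDH nor brain lysate separates these explanations. The exact share rests on limited mouse evidence, and establishing it here would take denervated or cell-specific knockout tissue.

She should base the decision on the fixed slices.

1. Cut sections matched for region, depth, orientation and distance from the scar.
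2. Co-stain for PGP9.5, cardiac troponin T and tyrosine hydroxylase, which marks sympathetic fibers. Use vesicular acetylcholine transporter if cholinergic fibers matter.
3. Set thresholds against myocyte staining in both groups, and count only fiber-shaped profiles outside myocytes. This step matters most, since whole-field brightness repeats the blot's mistake.
4. Divide fiber area by myocardial area, average within each heart, and divide by the vehicle mean.
5. Measure myocyte size, because a treatment that limits hypertrophy can raise density without adding fibers.
6. Confirm that the masks exclude PGP9.5-positive myocytes and that the independent nerve marker agrees.

If the slices prove unusable, she can blot tyrosine hydroxylase against total protein and report sympathetic marker abundance, remembering that expression per fiber can change. Her present figure should be labeled total myocardial UCHL1. Advancing the treatment on grounds of regrowth requires evidence of more fibers.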